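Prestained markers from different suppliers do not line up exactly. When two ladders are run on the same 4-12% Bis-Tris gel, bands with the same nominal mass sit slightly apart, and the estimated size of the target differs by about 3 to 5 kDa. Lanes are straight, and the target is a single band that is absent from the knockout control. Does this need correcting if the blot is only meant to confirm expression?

No, this doesn't need correcting. A single band that disappears in the knockout is good evidence that you are detecting the right protein, and it carries far more weight than an exact match to the predicted mass.

A difference of 3 to 5 kDa between prestained ladders is normal. The attached dyes change how the marker proteins migrate, and suppliers use different proteins, dyes and calibration conditions. Apparent masses also depend on the buffer system, so check whether your supplier lists separate values for Bis-Tris gels with MOPS or MES. The default chart is often for Tris-glycine, and using the right one may account for some of the gap.

Pick one ladder and use it throughout the project so that your blots are comparable. Name it in the methods along with the gel and running buffer, mark its positions on the figure, and describe the target as running at approximately the size you see. Keep the knockout lane in the same image, with a loading control or total protein stain to show that it was loaded comparably.

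If you later need a better size estimate, use an unstained standard, or intact mass spectrometry on purified protein if the exact mass matters. For confirming expression, you can use the blot as it is.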